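# ETH is concentrated beside the veins in shore crab pericardial organs, so incomplete dissection could mimic release

To infer hormone release, you might compare pericardial organ content before and after ecdysis and treat a steady second peptide as proof of good recovery. That assumes both peptides are distributed alike. In the shore crab *Carcinus maenas*, ecdysis-triggering hormone (ETH) and bursicon are not. Most ETH boutons lie on the anterior and posterior bars beside the branchiocardiac veins, with some on the dorsal trunk. The ventral trunks have few ETH boutons but abundant bursicon.

It is less certain how this affects assays. Incomplete intermolt organs can yield roughly a twentieth as much ETH as complete ones. Around the molt, the nearly transparent, fragile organs are hard to remove with the ETH-rich regions intact. Losing those regions is the likely but unproven cause of low yields, although general tissue loss could contribute. Don't assume that bursicon or the similarly widespread crustacean cardioactive peptide (CCAP) would reveal a missing ETH-rich piece.

The size of any artifact around the molt isn't established, nor is whether the organs' ETH stores really fall at ecdysis. Other species, organs and locally concentrated hormones may carry the same risk. Content comparisons remain reasonable for CCAP and bursicon, which lack ETH's variable yields, or when organs are reliably recovered whole at every stage.

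1. Check your recovery control in three to five intermolt crabs. Remove both organs intact, keep one whole, and cut the other into the regions beside the veins and the remainder. Assay ETH and your reference in every extract to see whether the pieces add up to the whole and whether the remainder loses ETH while keeping the reference.

2. As the first remedy to try, score each organ for intact ETH-rich regions before extraction and exclude incomplete ones on anatomy alone. Rely on a reference peptide only if double immunolabeling shows that it shares ETH's location or your check shows that it tracks ETH loss.

3. Measure ETH in finely staged hemolymph, which works for demonstrating release but does not identify the source or the fraction released. ETH rises during active ecdysis, peaks at low nanomolar levels just before emergence is complete, and returns to baseline within two hours. Confirm co-elution with synthetic ETH on HPLC, as nonspecific immunoreactivity probably inflates titers.

4. Decide whether your organs can support a depletion claim. If you cannot verify that they were complete at both stages, report the amounts recovered and give no depletion percentage, even when CCAP or bursicon holds steady.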